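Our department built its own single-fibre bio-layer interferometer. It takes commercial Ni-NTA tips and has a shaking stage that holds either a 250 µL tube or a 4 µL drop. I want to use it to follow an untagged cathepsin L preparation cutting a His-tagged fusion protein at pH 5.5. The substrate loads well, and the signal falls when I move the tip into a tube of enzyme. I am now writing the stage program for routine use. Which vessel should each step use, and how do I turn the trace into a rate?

**Best answer**

Do the first wash in a tube, then run both the final wash and the digestion in drops.

Tubes are tempting because they avoid evaporation, but at pH 5.5 the His tag grips the nickel less firmly. In 250 µL, intact substrate leaches away at roughly 2 to 3% per minute, and your reader counts that as cleavage. In 4 µL, net loss essentially stops, probably because released protein stays close and rebinds. Cut fragments have no tag, so they still leave.

Use one reaction buffer for the baseline, washes and enzyme dilution. Start with shaking at 2200 rpm and program these steps:

1. Record a baseline for 30 seconds in a tube.
2. Load to saturation in a drop, trying 14 µM substrate for 60 seconds.
3. Wash for 60 seconds in a tube. The signal will sag, so do not wait for a plateau.
4. Wash for 30 seconds in a fresh drop, including any solvent that will accompany the enzyme. Expect a level trace once the transfer shift settles.
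5. Replace that drop with 4 µL of protease.
6. Fit the linear stretch from about 2 to 10 seconds. The rate is −Δsignal/Δtime in nm/s, minus the rate of a drop blank.

Never subtract drift measured in the tube, because it does not continue in the drop. Compare equally loaded tips, and work where the rate is proportional to enzyme concentration. Some signal will remain after digestion because the tagged fragment stays bound.

Drop stability rests on limited evidence from short runs in high-salt buffer, and rebinding has not been tested directly. On your rig, confirm that buffer alone and inhibited enzyme stay nearly flat for the whole measurement. Keep each drop under about five minutes. If blanks still fall, as they may with chelators or lower pH, change the capture chemistry.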